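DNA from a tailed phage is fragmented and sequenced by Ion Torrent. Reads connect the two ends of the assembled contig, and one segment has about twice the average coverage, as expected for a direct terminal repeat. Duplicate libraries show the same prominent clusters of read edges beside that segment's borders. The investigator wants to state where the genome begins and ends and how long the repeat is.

**1. Do the matching clusters and coverage borders establish the exact ends?**

No. Both describe the fragments that were sequenced, so both move inward if terminal DNA is underrepresented. Duplicates can share that bias. A convincing cluster can sit about 75 bp inside one terminus even when the opposite cluster is correct.

**2. What can be reported from these data alone?**

The investigator can give two approximate positions, noting that either end could be roughly 75 bp further out, and a likely minimum repeat length. The effect is unexplained and thinly documented, so 75 bp should not be added automatically or presented as the largest possible error.

**3. How are the true ends found?**

Each needs its own run-off Sanger reaction, with virion DNA as template. The primer sits in the repeat, 150–250 bp from the cluster, and points outward. The trace is followed well beyond the prediction to find a halving of signal with an extra, untemplated A. The base before that A is terminal, and the two confirmed bases define the repeat length.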